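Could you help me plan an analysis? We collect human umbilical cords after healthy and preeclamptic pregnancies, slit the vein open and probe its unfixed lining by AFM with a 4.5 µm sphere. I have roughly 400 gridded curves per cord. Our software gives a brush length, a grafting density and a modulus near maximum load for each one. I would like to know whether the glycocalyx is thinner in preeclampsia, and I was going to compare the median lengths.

Separate covered from bare sites before comparing anything. Dissected lining is usually patchy, and the software mistakes a bare cell's stiffening with depth for a short brush, so even medians can fall when only coverage changes.

Cluster log length and log deep modulus with a two-component Gaussian mixture, using many random starts. Discard the short, stiff cluster's lengths and densities. For each cord, report the fraction in the long, soft cluster and that cluster's geometric mean length.

This rests on limited mouse work, so confirm that your labels form patches and that partial hyaluronidase digestion increases the bare share.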